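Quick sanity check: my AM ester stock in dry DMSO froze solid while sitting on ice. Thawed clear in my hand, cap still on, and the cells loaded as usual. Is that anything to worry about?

No, that's normal. Pure DMSO freezes at about 18.5 °C, so it goes solid on ice and sometimes even in a cool room. Freezing doesn't harm the ester, and a clear solution that loads cells as usual is good evidence that your stock is fine.

What does spoil AM esters is water, which DMSO readily absorbs from the air, so thawing with the cap on was right. Let the tube reach room temperature before opening, then mix and spin it briefly. During the experiment, keep it capped on the bench and out of the light. If you use it often, store single-use aliquots at −20 °C with desiccant.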